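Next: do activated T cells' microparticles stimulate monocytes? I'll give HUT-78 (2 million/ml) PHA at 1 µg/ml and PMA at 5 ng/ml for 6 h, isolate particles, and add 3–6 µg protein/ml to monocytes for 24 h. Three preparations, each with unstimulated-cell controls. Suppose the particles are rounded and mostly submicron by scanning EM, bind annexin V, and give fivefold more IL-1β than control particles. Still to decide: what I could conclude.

Let's start with what else could be in the pellet. Activation can kill some T cells, and apoptotic bodies also bind annexin V, so that stain cannot tell us how the particles formed. For them to explain the result, though, they would have to supply most of the stimulating activity. Six hours is early for extensive fragmentation after this treatment, and our particles are mostly submicron, whereas classical apoptotic bodies are roughly 1–5 µm. Small apoptotic vesicles could be present, but early apoptotic material generally provokes little IL-1β and often dampens monocyte responses. We would need considerable death, probably with secondary necrosis, to make this a persuasive explanation for a fivefold rise. A viability count at harvest would reveal that.

Next we ask whether the stimulants come along, since PMA enters membranes and PHA binds glycoproteins. Most should leave with the cells and discarded medium. At a rough 1% carryover, with particles used near their original concentration, we would deliver 0.05 ng/ml PMA and 10 ng/ml PHA, probably too little to explain the response. Ten times that could contribute, so washing matters. We can check by spiking unstimulated-cell supernatant with both agents and isolating its particles in parallel.

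Because we dose by protein, the difference also reflects activity per amount of material, beyond any increase in shedding. It fits the established ability of activated T-cell membranes to stimulate monocytes.

We can therefore conclude that stimulated HUT-78 cells release phosphatidylserine-exposing, microparticle-sized vesicles, and that these preparations elicit about fivefold more monocyte IL-1β than those from resting cells. The likeliest reading is that activation makes the particles more stimulatory. We should keep the claim to this cell line and stimulus, leaving the active molecule, the exact route of vesicle formation and the behaviour of primary T cells open.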